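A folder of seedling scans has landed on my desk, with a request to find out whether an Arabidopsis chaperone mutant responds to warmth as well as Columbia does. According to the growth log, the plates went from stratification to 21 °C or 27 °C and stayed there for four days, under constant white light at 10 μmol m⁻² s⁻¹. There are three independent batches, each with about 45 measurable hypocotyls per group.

These seedlings had neither nights nor a cool start, so intensity matters. Near 100, I would expect CRY1 to flatten Columbia's response and leave me little to compare. The log says 10, however, where warmth should more than double its length. The conditions fit together, and I see no reason to regrow anything. I'll trace the hypocotyls, express each genotype's gain in mean length as a percentage of its 21 °C mean, and divide the mutant's figure by Columbia's within each batch. The actual lengths will go in my summary too.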